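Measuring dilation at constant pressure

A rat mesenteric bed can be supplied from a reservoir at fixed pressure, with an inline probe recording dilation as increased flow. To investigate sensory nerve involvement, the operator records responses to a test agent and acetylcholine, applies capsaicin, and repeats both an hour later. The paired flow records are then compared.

Unchanged acetylcholine dilation does not establish that a lost response was neural. Capsaicin liberates calcitonin gene-related peptide, which can nearly abolish stimulated endothelial nitric oxide production while prostanoids compensate. Assess nitric oxide separately in companion beds at the same interval. Apply 100 nM acetylcholine with both 10 µM indomethacin and 70 mM KCl, replacing equimolar sodium, to exclude prostanoids and hyperpolarization. A smaller response than in vehicle controls, despite normal dilation to a nitric oxide donor, indicates endothelial impairment. Infer neural involvement if the agent's capsaicin sensitivity persists under combined nitric oxide synthase and cyclooxygenase blockade.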